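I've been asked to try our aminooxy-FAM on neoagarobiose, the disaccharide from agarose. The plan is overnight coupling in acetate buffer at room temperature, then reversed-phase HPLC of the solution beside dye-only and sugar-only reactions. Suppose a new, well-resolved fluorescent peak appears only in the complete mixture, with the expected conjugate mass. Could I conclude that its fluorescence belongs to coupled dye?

I'd be taking fluorescence that accompanies a carbohydrate through a separation as evidence of attachment. With agarose gel that is unsafe, because unreacted dye survives weeks of water washing, probably caught among the hydrogen-bonded chains, and passes for label.

But that needs a network to be caught in. A disaccharide forms no gel, and everything I inject will already be dissolved. Free dye will run at its own retention time, which the dye-only reaction shows me.

So yes, that peak would be the conjugate. I'll inject the samples as planned and collect it if it appears.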